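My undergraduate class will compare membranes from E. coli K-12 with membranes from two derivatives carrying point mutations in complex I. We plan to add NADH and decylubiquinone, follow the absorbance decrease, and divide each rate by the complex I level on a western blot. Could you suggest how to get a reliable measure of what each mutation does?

Have the students start their reactions with 200 µM deamino-NADH. E. coli also has the alternative dehydrogenase NDH2, which consumes NADH and resists piericidin, so even dead complex I mutants can appear active. NDH2 essentially ignores deamino-NADH. Its contribution to NADH rates varies between preparations, which rules out a fixed correction.

Run each sample with and without enough piericidin A to inhibit the parent fully, and treat that inhibited parent rate as background. Divide by the blot signal only for rates clearly above it, or a scarce, inactive enzyme will seem to work.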